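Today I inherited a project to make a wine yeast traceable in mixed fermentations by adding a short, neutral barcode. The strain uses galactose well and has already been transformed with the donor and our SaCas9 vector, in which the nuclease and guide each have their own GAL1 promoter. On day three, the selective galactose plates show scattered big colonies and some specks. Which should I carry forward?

Most people would grab the big ones today, since a barcode shouldn't cost anything. With GAL1 present twice, though, that favors failures. The copies can recombine, and the resulting plasmid probably keeps its marker but no longer edits. The specks may be lagging precisely because they are making nuclease and repairing DNA. I wouldn't read them that way with a lone GAL1 promoter, where uneven growth isn't a known clue to genotype.

The plates are uncrowded, so I'll leave them at 30°C for another day or two, then log and restreak eight small colonies. I'll add a few big ones, because the rule is thinly tested and I should check it in this strain. Next comes PCR from outside the donor arms, followed by sequencing of clean hits. With a hit fraction p, I need ln(0.05)/ln(1 − p) colonies, rounded up, for a 95% chance of success, which means five if half are edited. Before any fermentation, I'll remove the vector and make sure growth matches the original yeast.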